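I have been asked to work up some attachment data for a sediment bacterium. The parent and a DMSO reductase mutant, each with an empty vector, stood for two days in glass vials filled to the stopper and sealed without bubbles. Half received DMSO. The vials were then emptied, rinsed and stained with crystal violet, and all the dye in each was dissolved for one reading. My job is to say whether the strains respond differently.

Is one number per vial enough? I would doubt it in open wells, where a plasmid can boost the band of growth next to the air and drown out an anaerobic response lower down. These vials had no headspace, though, so there was no air–liquid interface for that band to occupy.

I will use the totals as they stand. After blank subtraction, I will fit strain, DMSO and their interaction to the log readings from independent cultures. The interaction and its uncertainty will tell me whether the fold responses differ.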